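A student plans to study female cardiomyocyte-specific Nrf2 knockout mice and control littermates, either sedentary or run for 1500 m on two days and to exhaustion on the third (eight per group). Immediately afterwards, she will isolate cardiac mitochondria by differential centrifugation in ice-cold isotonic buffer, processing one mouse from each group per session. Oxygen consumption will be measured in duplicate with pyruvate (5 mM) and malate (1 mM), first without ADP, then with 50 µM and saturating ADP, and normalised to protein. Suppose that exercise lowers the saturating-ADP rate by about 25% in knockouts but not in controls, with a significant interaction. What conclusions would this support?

With pyruvate and malate, the saturating-ADP rate measures the capacity for oxidative phosphorylation through complex I. The significant interaction shows that the effect of exercise on this capacity depends on genotype.

Could cytochrome c loss during isolation create the pattern? All groups receive the same cold, isotonic preparation, and each session includes one mouse from each, so handling damage and day-to-day variation should be shared. To produce this interaction, leakage would have to be selectively greater in exercised knockouts. That would itself mean that exercise had made Nrf2-deficient mitochondria more fragile, which is one form of the vulnerability being tested. Adding cytochrome c at the end of a run would help locate the defect, but the comparison stands without it.

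The results support the conclusion that cardiomyocyte Nrf2 protects cardiac mitochondria during repeated, exhaustive exercise in female mice. Without it, mitochondria isolated immediately afterwards have about 25% less pyruvate- and malate-supported phosphorylating capacity per milligram of protein, whereas those from controls maintain theirs.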